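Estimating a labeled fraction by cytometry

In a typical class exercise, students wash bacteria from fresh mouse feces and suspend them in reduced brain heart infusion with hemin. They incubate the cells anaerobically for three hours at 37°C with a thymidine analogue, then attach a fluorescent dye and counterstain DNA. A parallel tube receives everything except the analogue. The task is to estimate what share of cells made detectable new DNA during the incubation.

Labeling can fail when fecal bacteria are incubated solely in diluted fecal supernatant, which probably cannot support replication. These cells are already in rich, reduced broth, so that concern does not apply and the ordinary calculation is appropriate. Gate on DNA-stained cells, set the fluorescence threshold using the tube without analogue, and apply it to both tubes. Divide positive events by all DNA-stained cells in each, then subtract the control fraction from the sample fraction. The difference estimates the share that labeled in broth, although some replicating cells may remain unlabeled.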